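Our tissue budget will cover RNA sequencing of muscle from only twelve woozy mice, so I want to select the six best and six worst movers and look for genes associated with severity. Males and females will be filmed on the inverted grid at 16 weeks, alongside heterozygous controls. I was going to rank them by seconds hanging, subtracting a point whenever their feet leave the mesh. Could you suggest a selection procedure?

Fix the ranking before spending that budget, because yours could put better movers in the severe group. Woozy mice and controls both hang for most of two minutes, so your penalty could decide the order. Yet healthy controls release their hindlimbs roughly twenty times as often, while mutants mostly stay attached and pause more.

Have the 120 s videos scored blind for latency, immobility and releases, meaning hindpaws off while forepaws hold. Keep missed grasps and grip loss leading straight to a fall separate. Try a 1 s minimum pause, checking it on coded pilot footage, and divide scores by hanging time if that varies.

Releases probably indicate better motor ability, though they may also reflect exploration. Since you are extending a difference between genotypes to a ranking among mutants, add beam walking and calculate Spearman correlations within each genotype. Look for more missteps with more immobility and fewer with more releases.

With that support, choose your extremes by immobile time, balanced by sex, taking the stillest mice as the worst and giving no penalty for releases.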